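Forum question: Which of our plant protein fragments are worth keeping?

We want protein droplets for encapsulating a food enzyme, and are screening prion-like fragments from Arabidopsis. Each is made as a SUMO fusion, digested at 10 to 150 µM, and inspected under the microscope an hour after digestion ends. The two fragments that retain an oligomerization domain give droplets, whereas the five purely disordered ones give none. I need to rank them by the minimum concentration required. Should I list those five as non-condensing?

Best answer: Incubate all seven in sealed chambers for at least 12 hours, and rank them from images taken at one shared late time. Without an oligomerization domain, a prion-like fragment may sit fully digested and transparent for 10 to 12 hours before separating. Your screen may therefore have picked out the fast fragments. It does not even establish that the other five need more than 150 µM, so mark their thresholds as undetermined for now.

For the rerun, concentrate those five as intact fusions, aiming for 300 µM or more. Close each chamber as soon as the protease is in, since overnight drying would raise the concentration, and keep everything at one temperature. Verify digestion on separate aliquots.

The half-day guideline rests on a narrow set of proteins, and yours may differ. Take another look at 24 hours, and extend the incubation if more dilute samples have turned positive. Count only round droplets, excluding fibers and clumps. Each apparent threshold then lies between the last clear concentration and the first positive one, for that buffer, temperature and time.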